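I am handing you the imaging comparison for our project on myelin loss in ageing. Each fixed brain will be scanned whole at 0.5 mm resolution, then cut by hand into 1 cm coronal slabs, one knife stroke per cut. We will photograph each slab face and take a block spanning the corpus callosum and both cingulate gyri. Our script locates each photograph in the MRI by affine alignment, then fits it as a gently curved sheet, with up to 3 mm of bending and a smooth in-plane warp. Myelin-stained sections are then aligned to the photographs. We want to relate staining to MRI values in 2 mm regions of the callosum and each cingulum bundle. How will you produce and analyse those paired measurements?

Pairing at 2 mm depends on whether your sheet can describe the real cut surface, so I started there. A single stroke should leave a smooth face, but it is smooth in the brain as it lay under the knife. Was that the shape it had in the scanner? Above the callosum, nothing ties the hemispheres together, so the fissure can open and one side can slide forward. A flat cut would then correspond to two MRI depths, with a step between the cingulate gyri. A gently curved sheet would average across that step, and an in-plane warp cannot correct depth. I cannot tell how large the shift will be, but your block straddles it, and a millimetre or two could pair a region with the wrong tissue.

I will therefore mask each hemisphere in the MRI and register the photograph to each separately, starting with affine alignment and finishing with in-plane and depth displacements optimized together. I will loosen the 3 mm cap, since nothing guarantees that handling stays within it, and blend the two mappings across the midline to keep the callosum continuous. Before sampling, I will check the gray-white contours on both sides and at the join.

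Each region will then pass from section to photograph to MRI. I will pair mean stain density with mean MRI value and model their relationship by tract, including age and treating brain as a random effect.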